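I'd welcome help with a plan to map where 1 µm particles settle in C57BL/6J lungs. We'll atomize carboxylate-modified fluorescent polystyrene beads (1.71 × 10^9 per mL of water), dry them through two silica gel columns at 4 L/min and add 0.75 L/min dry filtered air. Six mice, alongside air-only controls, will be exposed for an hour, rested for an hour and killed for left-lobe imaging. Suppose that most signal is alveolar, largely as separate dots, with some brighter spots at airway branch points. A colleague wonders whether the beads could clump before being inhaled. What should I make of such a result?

You can read this as the deposition pattern of essentially single 1 µm beads, with most retained in the alveolar region and local concentrations at airway forks. Clumping should be too rare to change that picture.

The main opportunity for clumping comes when two beads share a droplet and dry together. At your concentration, a typical atomizer droplet of 3 to 5 µm contains roughly 0.02 to 0.1 beads on average. Most droplets are therefore empty, and only a few percent of the occupied ones carry more than one bead. The carboxylate charge also keeps the beads apart in water. Once they are airborne, even a generous estimate of 100,000 beads per cubic centimetre would need hours to coagulate substantially, whereas your flow should carry them through in seconds to minutes. An occasional doublet behaves like a particle of roughly 1.2 µm and reaches much the same places.

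The separate alveolar dots fit this, since particles of that size can follow the air deep into the lung and settle there. Brighter spots at branch points are also expected, because the air turns sharply and individual beads repeatedly strike the same small ridge, where their signals merge.

Count the dots by region, using the air-only lungs to set the background, and estimate bead numbers in the brighter spots from their integrated intensity. Describe the map as retention one hour after exposure, since mucus will already have cleared some airway beads.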